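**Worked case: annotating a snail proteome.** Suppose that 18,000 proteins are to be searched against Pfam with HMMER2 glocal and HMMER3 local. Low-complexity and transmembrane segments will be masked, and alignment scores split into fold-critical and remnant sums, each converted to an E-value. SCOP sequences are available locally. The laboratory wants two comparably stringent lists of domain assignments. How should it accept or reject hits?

Spurious matches to repetitive or membrane-spanning sequence are the familiar hazard, and the masking already addresses them.

Less obviously, the same statistic is being calculated on two populations assembled under different rules. Removing weak candidates early enriches a population for high scores, among false members as well as true ones. How well a threshold rejects errors thus depends on the population's history.

HMMER3 passes on filtered, high-scoring fragments, whereas HMMER2 glocal includes many poor whole-domain alignments. This probably contributes to the stronger fold-critical E-values of HMMER3's wrong-superfamily hits, although the programs' score statistics differ too. Any common cutoff in the usual range would make the HMMER3 list more permissive toward its reported errors.

The solution is to calibrate each program on known negatives. Assign each SCOP superfamily all its corresponding models, search the whole library, and class other hits as wrong. Rescore these, and choose for each program the E-value passing the desired fraction. For 10%, expect about 3.5e-4 with HMMER2 and 1e-6 with HMMER3. For 1%, expect about 1e-6 and 1e-9. Validate the chosen pair on held-out superfamilies, and derive it afresh whenever versions, libraries, filters or reporting thresholds change.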